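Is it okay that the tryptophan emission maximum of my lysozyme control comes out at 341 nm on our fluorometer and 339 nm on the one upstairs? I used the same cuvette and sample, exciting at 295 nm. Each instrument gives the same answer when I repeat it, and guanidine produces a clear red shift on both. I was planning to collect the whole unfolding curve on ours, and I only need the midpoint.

Yes, that's fine. A reproducible 2 nm offset is ordinary between fluorometers, which differ in wavelength calibration and detector response, and both values are reasonable for native lysozyme. Collect the whole curve on yours as planned.

For a reliable midpoint, I would do the following.

1. Prepare about 20 samples from 0 to 7 M guanidine at identical protein concentration, around 2 to 5 µM. Hen lysozyme with intact disulfides unfolds near 4 M at neutral pH and room temperature, so use 0.2 M steps there and keep several points on each baseline.
2. Check the guanidine stock by refractive index, since an error there goes straight into the midpoint.
3. Equilibrate for a few hours or overnight at a fixed temperature, and reread one transition sample later to confirm that it has settled.
4. Keep excitation at 295 nm, record about 310 to 400 nm with unchanged slits and gain, and subtract matching blanks. Set the gain using your brightest sample.
5. Fit the intensity at one wavelength where the folded and unfolded spectra differ strongly, often around 360 nm, to a two-state model with sloping baselines.

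Intensity is the better quantity to fit because the peak position is weighted toward the brighter state, which can bias the midpoint even on a perfectly calibrated instrument.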